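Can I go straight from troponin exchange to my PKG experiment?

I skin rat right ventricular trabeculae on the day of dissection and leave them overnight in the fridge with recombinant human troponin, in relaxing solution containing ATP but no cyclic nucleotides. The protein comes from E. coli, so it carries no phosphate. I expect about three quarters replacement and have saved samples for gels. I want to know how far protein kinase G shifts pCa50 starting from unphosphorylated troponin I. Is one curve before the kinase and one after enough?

Best answer: Your fresh tissue spends a whole night with ATP. Kinases that survive skinning probably phosphorylate the new troponin even in the fridge without cAMP. Together with leftover native protein, that can give close to 1 mol Pi/mol, enough to hide a PKG effect.

Dephosphorylate after the exchange, just before measuring. Wash the mounted muscle three times in ATP-free rigor buffer, then three times in that buffer with 1 mM MnCl₂ and no EGTA. Add lambda phosphatase at 3,000 units/mL for an hour at room temperature. After three ten-minute washes in relaxing solution, set sarcomere length and promptly record your first curve. Then apply PKG.

Treating the evening before allows rephosphorylation, and inhibitors leave existing phosphate in place.

The evidence is limited and the kinase is unidentified, so run Phos-tag blots of fresh, exchanged and treated muscles, plus a time-matched control without PKG. Aim below 0.1 mol Pi/mol, and include standards for both species because their bands overlap. Other myofilament proteins also lose phosphate, so any shift may involve more than troponin I.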